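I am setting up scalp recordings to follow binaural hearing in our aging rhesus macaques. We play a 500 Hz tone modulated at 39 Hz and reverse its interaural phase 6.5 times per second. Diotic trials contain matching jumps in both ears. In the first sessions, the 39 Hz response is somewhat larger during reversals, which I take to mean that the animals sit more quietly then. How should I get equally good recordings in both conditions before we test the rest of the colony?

Your recordings may already be equally good. The reversal response contains energy at multiples of 6.5 Hz, including exactly 39 Hz. A small harmonic of amplitude H and relative phase φ shifts the envelope peak by about H cos φ. Repeated reversals can therefore raise it, despite the brief suppression that follows a single one.

The most useful change is to modulate at 78 Hz while leaving the reversal rate alone. The coinciding harmonic is then the twelfth, which should be much weaker. That expectation rests on limited human evidence, so pilot it in your macaques, with the diotic trials interleaved.

For the existing sessions, use four-second epochs and average the complex spectra before taking magnitudes. Look at 32.5 and 45.5 Hz in both conditions. Compare any reversal-related peaks with the excess at 39 Hz, since they may look trivial beside the whole response. Comparable sizes suggest overlap, although periodic modulation of the envelope response could also produce them.

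In that case, estimate envelope encoding from diotic trials, and assess restlessness from rejected epochs and noise between harmonics.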